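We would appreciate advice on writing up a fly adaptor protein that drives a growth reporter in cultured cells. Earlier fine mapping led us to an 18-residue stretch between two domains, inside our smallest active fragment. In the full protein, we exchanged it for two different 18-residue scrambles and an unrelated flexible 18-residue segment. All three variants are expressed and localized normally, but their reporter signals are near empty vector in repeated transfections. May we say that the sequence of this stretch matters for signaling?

All three variants put back exactly 18 residues, so the linker has never been shortened. Had you simply cut the stretch out, the lost signal could have meant that the two domains need a certain length of chain between them, and you would have needed replacements to tell length from sequence. Your constructs already hold length constant, and the direct reading applies.

For each transfection, calculate retained activity as (variant − empty vector)/(wild type − empty vector), using controls from that experiment. Plot the replicates so that readers can distinguish weak activity from none, and place the expression and localization data alongside. Emphasize that three different replacements fail, since that makes an accidental effect of any one insert unlikely.

Then write that the sequence of this stretch probably matters for activating the reporter. Keep the statement to that activity, because the same linker could serve merely as a spacer for another function. The result does not identify a binding partner, but it supports the sentence you propose without further constructs.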